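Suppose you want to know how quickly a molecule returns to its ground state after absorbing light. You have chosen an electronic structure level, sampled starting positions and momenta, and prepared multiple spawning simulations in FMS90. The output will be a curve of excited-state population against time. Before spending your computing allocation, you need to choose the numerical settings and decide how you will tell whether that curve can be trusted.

Your instinct may be to raise the overlap threshold, omax, so that the code tolerates more similar functions and builds a larger basis. But FMS90 uses that number twice. At the spawning point, it requires |S(parent, child)| > omax, where S is the overlap. It then propagates the child back to the time spawning mode began and requires |S(child, existing)| < omax.

Raising omax therefore loosens one test while tightening the other. Near 0.9, useful children fail because they differ from their parents. Near 0.1, they are discarded as duplicates. Either way, population has fewer places to go, and decay can look too slow even while norm and energy are well conserved.

So first, choose omax between 0.4 and 0.6, and report that result. Slower decay at an extreme is probably an artifact, and it does not belong in your error bar.

Second, set the coupling threshold, csthresh, with care, because it can move the answer more than omax does. Run a few pilots with a low threshold, plot the nonadiabatic coupling magnitude, and choose a value that catches the onset of each peak. This parameter really does converge as you lower it.

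Third, keep poptospawn, the population a function needs in order to spawn, at 0.01 or less. Above about 0.1, it can trap population in the excited state.

Fourth, retain the standard optimized Gaussian widths. The time step, regularization threshold and overlap screening threshold can stay near their defaults.

Finally, repeat identical initial conditions at omax values of 0.4, 0.5 and 0.6. If the curves differ, count accepted spawns and find which test rejected the rest. If you can edit the source, vary the two criteria separately.

This range rests on limited experience and may not suit codes with two separate thresholds. A stable answer can also be wrong, so compare with exact quantum dynamics when you can afford it.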